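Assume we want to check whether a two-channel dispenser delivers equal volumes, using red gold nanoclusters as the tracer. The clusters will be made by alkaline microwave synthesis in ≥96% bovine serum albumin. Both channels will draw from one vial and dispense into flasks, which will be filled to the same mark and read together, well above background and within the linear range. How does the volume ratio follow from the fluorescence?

Each blank-subtracted signal is F = kΦcv/V, where k collects optical factors, Φ is quantum yield, c is stock concentration, v is delivered volume and V is flask volume.

Albumin grade enters through Φ: non-defatted ≥96% protein gives roughly 30% less than ≥98%, and palmitic acid raises the yield with defatted protein. That matters when comparing preparations or maximizing brightness. Here one vial feeds both channels, so Φ cancels along with k, c and V, leaving v₁/v₂ = F₁/F₂. Use the planned clusters and report the signal ratio as the volume ratio.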